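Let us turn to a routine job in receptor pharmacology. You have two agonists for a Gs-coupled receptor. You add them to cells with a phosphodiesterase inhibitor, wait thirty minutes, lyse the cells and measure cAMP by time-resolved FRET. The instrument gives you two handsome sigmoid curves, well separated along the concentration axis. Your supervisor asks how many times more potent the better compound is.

Most of you would divide the EC50 values. But remember that you blocked cAMP breakdown, so you are measuring a running total. An agonist that gets going slowly looks weak at first, and its curve may keep sliding left after its rival's has nearly stopped. Stop early and you flatter the fast compound. Stop late and you flatter the slow one. The gap can change greatly even when the winner stays the same.

So lyse matched plates at several times, say 10, 30 and 90 minutes, with dilutions wide enough to capture both plateaus throughout. Compute R(t) = EC50_B(t) / EC50_A(t), repeat on separate days, and ask whether log R changes. If it does, add times to see whether it settles, and report every ratio with its incubation time. If it holds steady, one number covers that window.

Next, watch onset upstream with a G protein activation sensor, giving each agonist at its thirty-minute EC80. Be careful about explaining any lag, because a very dilute ligand may simply take longer to bind.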